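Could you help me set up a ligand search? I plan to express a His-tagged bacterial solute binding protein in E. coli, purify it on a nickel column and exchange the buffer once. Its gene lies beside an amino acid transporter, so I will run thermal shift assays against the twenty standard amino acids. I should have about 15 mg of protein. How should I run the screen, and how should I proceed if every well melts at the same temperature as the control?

Reserve enough protein for a second screen, because a flat first one is not yet a negative. A protein that tightly binds a common metabolite can show no shift after ordinary purification, yet shift by about 10 °C after exhaustive dialysis. The evidence is thin and comes mainly from one arginine-binding protein, but a miss would cost you the true ligand.

1. Mix 20 µL of 20–40 µM protein with 2 µL of 5× SYPRO Orange and 2.5 µL of 10–20 mM compound, giving about 1–2 mM compound. Compare each melt with a control lacking compound.

2. If the plate is flat, dialyse through four consecutive changes of buffer with strong agitation. This is the step that matters most. It may remove ligand carried over from E. coli, or an interfering substance such as imidazole or nickel. Excess ligand should normally stabilise even a loaded protein, but do not let that argument talk you out of it. Allow a few days and some loss of protein. Four changes are neither a known minimum nor a guarantee.

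3. Screen again, including all twenty original amino acids. Comparing the two plates tells you whether the treatment mattered for your protein.

4. If nothing moves, consider dialysing into 6 M guanidine hydrochloride and refolding through two consecutive dialyses. This can yield active protein, though it is not a proven improvement. Confirm a cooperative melt before rescreening, since faulty refolding creates its own false negatives.

5. Take any shift above about 2 °C to isothermal titration calorimetry, along with related compounds. Shift size is a poor guide to affinity.

Assign a ligand when calorimetry confirms a clear shift. If the protein remains unresponsive after all this, leave it unassigned and widen the panel.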